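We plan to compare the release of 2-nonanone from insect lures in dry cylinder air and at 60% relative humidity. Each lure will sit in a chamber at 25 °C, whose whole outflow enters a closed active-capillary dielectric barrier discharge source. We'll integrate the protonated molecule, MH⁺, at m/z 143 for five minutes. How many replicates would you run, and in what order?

Before counting lures, notice that your treatment also reaches the reaction that makes the signal. When a reactive step becomes harsher, it can divert material into other forms, and repetition only measures that bias more precisely. Heating amino esters with base to couple them is an example: some of the desired product is replaced by stereoisomers, probably because the base also attacks protons at the stereocentres.

Here the discharge may be harsher for your dry group. If so, 143 will read low, and you will conclude that moisture promotes release even if the lures behave identically.

With smaller ketones, very dry air can leave proton transfer dominant, rather than favouring NO⁺ adducts, but the donor becomes m/z 29, probably N₂H⁺. Fragmentation is nearly complete, and full scans resemble collision-induced spectra of MH⁺ without any collision energy. I suspect the same for 2-nonanone.

Schedule a standard first, delivering it at a fixed rate in both atmospheres. Then add air bubbled through pure water after the chamber, as about three quarters of the inlet flow, adjusting its moisture so that the source receives the same humidity in both treatments. The standard should now respond equally. Once it does, estimate lure-to-lure variation in a pilot to set your replicate number, randomise the order, and allow at least eight minutes after each switch, extending that until the water-cluster signals are steady.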